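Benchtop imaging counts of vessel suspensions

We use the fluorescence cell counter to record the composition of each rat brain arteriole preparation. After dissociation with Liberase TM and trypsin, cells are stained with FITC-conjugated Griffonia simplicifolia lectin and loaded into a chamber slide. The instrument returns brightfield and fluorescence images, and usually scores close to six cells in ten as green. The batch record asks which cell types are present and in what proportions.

Most people would first enter the green count under endothelium, as they would for mouse brain. In this rat preparation, however, the green cells are probably vascular smooth muscle, with the endothelium among the unstained cells. That entry would name the wrong cells and inflate endothelium about twofold or more, whether a camera or a flow cytometer does the counting.

1. Start with cortex cleared of meninges and myelin, digest gently, and dissociate only what a 10 µm mesh retains. The filtrate holds capillary pericytes and parenchymal cells, to which this interpretation does not extend.
2. Stain a pilot with lectin-FITC and anti-CD31-PE, then overlay the images. Evidence is limited and other labs report mixed results, so confirm that the labels fall on different cells. Frequent double labeling rules out using the lectin alone.
3. Include a viability dye and anti-CD11b in its own channel to exclude dead cells, microglia and perivascular macrophages. Use a fluorescence microscope if the counter has too few channels.
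4. Reject clumps, since touching cells can look like one double-positive cell.
5. Calculate smooth muscle percentage as 100 × lectin-positive, CD31-negative, CD11b-negative cells ÷ all live single cells. Take the endothelial count from CD31, because the lectin is likely to miss those cells.
6. Purify a portion for validation. Label CD31 and CD11b with PE antibodies, remove those cells with anti-PE beads, and capture lectin-stained cells with anti-FITC beads. Depleting first limits endothelial and myeloid carryover.
7. Run quantitative RT-PCR against whole cortex and the PE-positive fraction, since staining alone does not prove identity. Look for enriched Acta2 and Myh11, with depleted endothelial, myeloid, glial and neuronal markers.
8. Until then, record "Lectin-positive cells, presumptive vascular smooth muscle (%)". Repeat the overlay after changing the lectin, enzymes or disease model, because the cause of this binding pattern is unknown.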